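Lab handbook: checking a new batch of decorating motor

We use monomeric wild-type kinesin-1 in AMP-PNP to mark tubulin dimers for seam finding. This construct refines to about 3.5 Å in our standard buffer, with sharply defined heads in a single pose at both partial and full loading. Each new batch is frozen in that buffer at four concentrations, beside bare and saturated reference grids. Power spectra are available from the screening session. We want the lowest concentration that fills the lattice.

The heads hold one sharp pose at both partial and full loading, so binding is rigid and the 80 Å layer line is a suitable guide to coverage. It misleads when a mutation or nucleotide lets attached heads wobble, and this routine changes neither construct nor nucleotide.

1. Take equal numbers of segments from intact microtubules on each grid, without choosing by appearance, so that the sample is representative.
2. Match defocus and protofilament number, because both affect the spectra.
3. Sum the power spectra and measure the background-subtracted 80 Å intensity, I, in the same way for every grid, so that the values can be compared.
4. Estimate occupancy as √[(I − I_bare)/(I_saturated − I_bare)], since intensity rises roughly with occupancy squared. A quarter of the reference signal means about half coverage.
5. Choose the lowest concentration that reaches the saturated reference within normal grid variation, because further motor only adds background.
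6. If every line is weak, add more motor. Here a weak line means empty sites, so no separate density analysis or pelleting assay is needed.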